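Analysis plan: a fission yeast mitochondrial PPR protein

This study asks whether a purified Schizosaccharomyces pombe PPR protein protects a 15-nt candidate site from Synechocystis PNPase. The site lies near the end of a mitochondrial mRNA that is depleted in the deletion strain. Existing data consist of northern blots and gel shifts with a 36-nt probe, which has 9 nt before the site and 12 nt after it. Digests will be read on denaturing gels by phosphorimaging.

**Primary substrate.** We will use a new 5′-labelled RNA that ends 0–1 nt after the site, with a 3′ hydroxyl and 0–2 nt upstream. This is the most consequential choice in the plan. The existing probe's tail could let PNPase engage and degrade through the bound site, probably by displacing the protein, and about 8 nt may be enough. Before ordering, we will check for a longer native motif and include all of it, allowing roughly one nucleotide per repeat and remembering that searches can miss fungal repeats.

**Reactions.** Trace RNA will be preincubated with about 1 µg protein in 15 µL for 20 minutes on ice. Digestion will use 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM magnesium and 2 mM phosphate.

**Outcome.** After background subtraction, we will calculate:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone.

The denominator accounts for nucleases in the protein preparation. No shorter band is expected, and protection may be partial.

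**Decision rule.** We will report specific protection only if the RNA is degraded when BSA replaces the protein, survival increases with protein dose, and a nonbinding RNA of similar length and composition is unprotected. If protection fails, we will run a gel shift on the primary substrate before rejecting the site.

**Design check.** The rationale rests on qualitative evidence from one protein, and findings in other laboratories are mixed. We will therefore digest the 36-nt probe in parallel. Its loss will not overturn protection of the primary substrate, and any difference could also reflect folding.

**Boundary.** A flush end cannot reveal the protein's edge. We will separately treat the 36-nt probe with yeast Dis3. A stall should leave 9 + 15 + 3–5 nt, or 27–29 nt.

**Scope.** Protection will be interpreted as binding in vitro, without establishing that the protein stabilizes the mRNA in cells.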